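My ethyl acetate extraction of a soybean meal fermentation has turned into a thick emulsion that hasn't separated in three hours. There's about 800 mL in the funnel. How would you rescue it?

I'd salt it and centrifuge it. Soy protein, oil and fine solids stabilise these emulsions, so more waiting rarely helps.

1. Drain off any clear layers and keep them.
2. Add about 10 g of sodium chloride per 100 mL of aqueous phase, swirl gently, vent and leave for 20 minutes.
3. Spin the remaining emulsion at 3,000 to 4,000 g for 10 minutes in balanced, capped bottles compatible with ethyl acetate. Polypropylene is fine briefly, but avoid polycarbonate and polystyrene.
4. Take off the upper organic layer, leaving the protein mat behind.
5. Gently re-extract the aqueous phase and mat with 150 mL of ethyl acetate. Wash the pooled organics with brine, dry over sodium sulfate and evaporate below 40 °C.

Without a suitable centrifuge, filter through 2 to 3 cm of Celite under gentle vacuum in the hood, rinse with ethyl acetate and let the filtrate separate. For anything stubborn, freeze it overnight in a partly filled bottle in a spark-free freezer and decant the solvent. Avoid heat or acid unless you know your compound tolerates them, and keep every fraction until you've assayed it.

Next time, spin out the solids first and mix by gentle inversion, or capture the product on HP-20 resin at about 5% w/v and elute with methanol.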